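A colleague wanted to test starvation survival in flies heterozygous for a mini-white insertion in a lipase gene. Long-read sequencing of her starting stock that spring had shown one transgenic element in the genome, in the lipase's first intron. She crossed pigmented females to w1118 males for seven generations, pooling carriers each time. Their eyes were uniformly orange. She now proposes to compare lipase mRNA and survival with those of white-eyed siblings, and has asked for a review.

Her plan is sound. Following pigment goes wrong when a stock contains an additional marked insertion that recombines away during the crosses. The desired allele can then turn out to be the paler of two shades, and both may be homozygous lethal. In that situation, each shade needs its own line and a junction PCR before any is chosen.

Here, the starting stock was recently sequenced and contained a single element at the intended site. There was no second source of pigment to follow by mistake, and the uniform eye colour agrees with that. Uniform colour alone would have been weaker evidence, since two insertions can look alike. Pooling the carriers was appropriate, and she has no reason to split the line or repeat the crosses.

She should go ahead with siblings matched for age, sex and rearing density, using replicate vials for survival. The qPCR needs enough independent samples to detect a modest change, because one inserted copy need not halve the transcript.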